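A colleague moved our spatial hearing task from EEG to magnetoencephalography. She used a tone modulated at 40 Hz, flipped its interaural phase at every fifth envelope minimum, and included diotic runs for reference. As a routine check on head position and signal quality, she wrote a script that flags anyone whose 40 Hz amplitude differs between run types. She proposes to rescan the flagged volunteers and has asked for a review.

Hold off on rescanning, because this rule could flag good recordings. Eight flips per second evoke a response with harmonics at multiples of 8 Hz, and the fifth occupies the envelope bin whichever instrument records it. A small harmonic of amplitude H and relative phase φ shifts the reading by about H cos φ. Thus the peak can grow, although a single flip would briefly suppress it. The expectation of an increase rests on limited EEG evidence, and these sensors could show either direction.

Reanalyze epochs holding whole switching cycles, averaging complex spectra first. Examine the harmonics in both run types, particularly 32 and 48 Hz. Compare peaks specific to flipping with the 40 Hz difference between runs, since they may look trivial beside the whole response. Similar sizes make overlap plausible, although periodic modulation of the envelope response could also produce them. Subtracting magnitudes would ignore phase.

If overlap is plausible, base rescans on nonharmonic noise, artifact rejection and measured head movement. For new volunteers, pilot 80 Hz modulation, where weaker harmonics should make her check safer.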